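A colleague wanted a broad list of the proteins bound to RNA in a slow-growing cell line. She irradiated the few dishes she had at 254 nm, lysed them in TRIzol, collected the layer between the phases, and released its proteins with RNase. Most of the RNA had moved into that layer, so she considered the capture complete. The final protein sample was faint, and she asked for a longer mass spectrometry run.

She should change the crosslinker before buying instrument time. A few crosslinks can drag a whole transcript to the interphase, so good RNA recovery does not show that its proteins came along. UV probably attaches only a small fraction of them, and mild formaldehyde recovers much more.

She should fix fresh cells in 0.1% formaldehyde in PBS for 10 minutes at room temperature and quench with 125 mM glycine for 5 minutes. She can then perform three phase separations, solubilize the interphase, digest with RNase, and collect the proteins from the organic phase of a final separation.

The evidence for this switch comes from HEK293T cells and a few markers, so she should first blot equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. Recovery of hnRNP C and SRSF1 should depend on RNase, while histone H3 and actin should stay out. That blot will also show her own gain in yield.

Formaldehyde can retain indirect partners, so UV remains the right tool for confirming that her important hits touch RNA.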